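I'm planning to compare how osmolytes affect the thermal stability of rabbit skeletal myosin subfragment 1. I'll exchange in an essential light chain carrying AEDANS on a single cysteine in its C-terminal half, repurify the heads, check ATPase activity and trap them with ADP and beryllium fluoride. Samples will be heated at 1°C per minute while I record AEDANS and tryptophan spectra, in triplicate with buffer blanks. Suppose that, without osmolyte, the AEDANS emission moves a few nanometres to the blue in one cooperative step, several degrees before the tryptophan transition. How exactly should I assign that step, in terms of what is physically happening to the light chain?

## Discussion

A blue shift means that AEDANS has entered less polar or more slowly relaxing surroundings. Simple unfolding into water should shift it to the red, so the tempting assignment, melting of the light chain's C-terminal lobe, does not follow directly.

The order of the transitions helps only partly. The tryptophans mainly report on the motor domain, which ADP and beryllium fluoride strongly stabilise. The light chain and its heavy chain helix could therefore change first with little tryptophan response. Release from that helix could also go unseen if the probe's immediate surroundings stayed the same.

Ordinary temperature dependence of the dye should be gradual, making it an unlikely source of a cooperative step. Repurification makes leftover free light chain a small concern, and the ATPase check argues against grossly damaged heads.

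Harder to exclude are several events that could all bury the probe. The light chain could leave the heavy chain and close around the dye. It could loosen into a compact, partly unfolded state while still attached, admitting the dye to its hydrophobic interior. Or the neck regions could stick together, burying the dye between molecules before the motor domains melt. Buffer blanks and replicates distinguish none of these. That matters because osmolytes can alter association as well as folding, so a shifted midpoint need not mean altered light chain stability.

Two additions would narrow the assignment. Heating the labelled light chain alone would show whether it undergoes the same step or already emits at the final wavelength, the latter favouring release. Repeating the head scan at several concentrations while recording scattering would test for aggregation, which should appear earlier in more concentrated samples.

Until then, the step should be assigned to increased shielding of the probe on the C-terminal half, preceding motor domain unfolding. That reading is fairly secure, but the spectra alone cannot establish that the light chain has unfolded or dissociated.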